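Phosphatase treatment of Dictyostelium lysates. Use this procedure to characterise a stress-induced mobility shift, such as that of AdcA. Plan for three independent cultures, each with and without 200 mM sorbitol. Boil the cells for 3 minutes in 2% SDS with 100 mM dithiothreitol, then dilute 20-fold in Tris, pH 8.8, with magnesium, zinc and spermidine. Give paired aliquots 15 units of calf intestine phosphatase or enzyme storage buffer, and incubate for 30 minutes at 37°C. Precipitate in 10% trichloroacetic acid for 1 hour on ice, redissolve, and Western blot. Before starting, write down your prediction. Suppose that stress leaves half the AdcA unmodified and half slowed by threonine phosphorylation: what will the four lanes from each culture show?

I need the modification to survive everything except the enzyme, so I'll check the chemistry first. Phosphothreonine can be lost by beta-elimination, but that takes strong alkali, around pH 12 or above. At pH 8.8, hydroxide is over a thousand times less concentrated, and 30 minutes at 37°C should remove a negligible amount. Cold trichloroacetic acid threatens acid-labile forms such as phosphohistidine, whereas phosphothreonine withstands it easily. Boiling in SDS should also have destroyed the cells' own phosphatases, so I expect the buffer control to keep its shift.

Next I wonder whether the added enzyme will work in what remains of the lysis buffer. Twenty-fold dilution leaves 0.1% SDS and 5 mM dithiothreitol. Intestinal alkaline phosphatase tolerates that much SDS fairly well, but dithiothreitol can bind its zinc and gradually reduce its disulfides, so some activity may be lost. The added zinc and magnesium help, though, and the excess is large. Fifteen units nominally turn over micromoles of small substrate per minute, while an aliquot of lysate holds roughly nanomoles of protein-bound phosphate at most. Even allowing for much slower action on proteins, inhibition would have to be nearly complete and rapid to preserve the shift. Denaturation should also leave the sites accessible.

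My prediction is that the two unstressed lanes, with buffer or phosphatase, will each show the same single fast AdcA band, assuming negligible basal phosphorylation. The stressed lane with buffer will show that band plus a slower band or cluster, with the signal divided about equally. In the stressed lane with phosphatase, the slow material will collapse into the fast band, which will be roughly twice as intense as the fast band in its paired control, with total AdcA unchanged. That would identify the shift as phosphorylation, without itself identifying the residue as threonine.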